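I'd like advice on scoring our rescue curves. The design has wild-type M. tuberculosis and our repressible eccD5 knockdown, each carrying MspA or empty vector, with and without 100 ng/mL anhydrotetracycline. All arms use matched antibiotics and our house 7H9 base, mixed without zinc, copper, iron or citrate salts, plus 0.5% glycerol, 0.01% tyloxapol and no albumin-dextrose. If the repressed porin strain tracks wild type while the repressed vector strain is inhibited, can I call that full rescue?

Yes, that pattern would support full rescue of growth under your conditions. The case that needs more care is this strain in standard, albumin-free 7H9 with glycerol. There, the added zinc and the added copper can each inhibit the MspA-expressing knockdown, so it lags without repression and its rescue appears incomplete. Your house base contains neither addition, which lets you read the curves directly.

Subtract the blanks and plot each independent culture separately. Extract lag, exponential growth rate and final density. Compare the vector knockdown with and without anhydrotetracycline to establish the defect, using the treated wild type to account for any effect of the compound itself. Then compare the repressed porin knockdown with its unrepressed partner and with treated wild type, giving an interval for each difference.

Take the wild-type reference from this same experiment. It grows more slowly and plateaus lower in your recipe than in commercial base, and that lower curve is what full rescue should match. Keep your medium and score the experiment against the controls already in the design.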